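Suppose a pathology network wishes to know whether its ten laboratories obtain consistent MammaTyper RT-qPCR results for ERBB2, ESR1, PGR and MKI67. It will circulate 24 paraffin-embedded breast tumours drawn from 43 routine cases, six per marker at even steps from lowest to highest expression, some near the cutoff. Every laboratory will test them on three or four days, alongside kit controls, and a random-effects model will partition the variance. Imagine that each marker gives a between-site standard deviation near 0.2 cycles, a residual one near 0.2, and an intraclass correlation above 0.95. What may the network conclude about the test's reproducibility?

An intraclass correlation compares variation between tumours with total variation, so choosing tumours to span the range could flatter it. That would matter if the conclusion rested on the correlation alone, or if routine tumours differed little relative to the measurement error.

Neither applies here. The standard deviations describe error directly, in cycles, and spreading the samples out does not shrink them. Combined, they give about 0.28 cycles, or roughly 20% in transcript level, so two laboratories' results for one tumour should usually agree within about 0.8 cycles. With that error, a correlation of 0.95 needs a between-tumour standard deviation of only about 1.2 cycles. Routine breast cancers span many cycles for the receptor genes, and even if MKI67's narrower spread trimmed its coefficient, its precision would be unchanged. Covering the range also tests the assay at low expression and near the cutoffs, where only values within roughly half a cycle should be prone to switching category.

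The network may conclude that the test is highly reproducible for all four markers, both within and between its ten laboratories.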